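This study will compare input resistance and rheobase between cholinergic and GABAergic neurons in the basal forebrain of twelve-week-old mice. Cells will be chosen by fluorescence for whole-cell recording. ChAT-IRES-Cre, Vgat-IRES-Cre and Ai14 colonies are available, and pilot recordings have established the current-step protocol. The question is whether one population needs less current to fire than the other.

An inherited reporter marks cells that expressed Cre at any time in life, whereas a Cre-dependent virus reports only activity after its delivery. The consequence depends on the driver. In this region, ChAT crosses are typically close to fully specific, and adult virus is comparable at about 90% or above. Vgat crosses, however, can label a majority of cholinergic neurons. Simply breeding both drivers to Ai14 could thus blur the difference we seek.

1. **We will assign labeling by driver.** Vgat mice will receive virus. Cholinergic cells will come from the Ai14 cross, with virus as the fallback.
2. **We will inject at eight weeks.** After a pilot confirms the atlas coordinates, each mouse will receive about 30 nl of serotype 10 hSyn-DIO-mCherry unilaterally, at a few times 10^12 genome copies per ml. Cre-negative littermates and histology animals will be included. Expression will proceed for four weeks.
3. **We will measure specificity locally.** Laboratories have had differing results with ChAT crosses, for untested reasons. We will immunostain the recording region at twelve weeks and calculate 100 × (reporter-positive, ChAT-positive cells) / (all reporter-positive cells). Either cholinergic preparation must reach 95%. Vgat labeling will be assessed by in situ hybridization for Vgat and checked for ChAT overlap.
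4. **We will screen for stray label.** Every mouse from the cross will be inspected and excluded if off-target expression is obvious. Fluorescence in Cre-negative controls will prompt a lower titer or a new batch.
5. **We will record once these checks pass.** Coronal slices will be cut at 250 µm in cold NMDG solution. Cells away from any injection track will be patched and filled with biocytin.
6. **We will compare confirmed cells.** The analysis will account for cells sharing a mouse. If viral chemogenetic receptors are added later, controls will also be labeled virally, so both sample the same population.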